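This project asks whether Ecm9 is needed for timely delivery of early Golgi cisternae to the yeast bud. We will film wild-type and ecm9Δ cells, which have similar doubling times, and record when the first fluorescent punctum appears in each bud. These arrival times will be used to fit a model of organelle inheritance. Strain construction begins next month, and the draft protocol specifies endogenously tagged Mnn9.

Arrival times require equally detectable cisternae in both strains, so we will replace Mnn9 with Yol107w–3×EGFP, which both tolerate. Mnn9 is depleted from the ecm9Δ Golgi, and the model would interpret overlooked faint cisternae as delayed inheritance. The tagged mutant might also be unobtainable despite its parent's normal growth. Because Yol107w's cis specificity is unconfirmed, we will first check it against Anp1 in wild type and Sec7 in both strains. We will fit the model only after total and punctate fluorescence measurements show that detection is comparable.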